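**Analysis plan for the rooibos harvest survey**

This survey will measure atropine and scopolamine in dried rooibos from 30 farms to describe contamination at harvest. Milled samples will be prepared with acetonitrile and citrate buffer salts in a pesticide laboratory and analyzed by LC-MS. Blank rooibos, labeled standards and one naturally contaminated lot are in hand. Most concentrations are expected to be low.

The starting extraction will omit the water normally added to dry samples. In spiked tea, hydration markedly weakens tropane peaks, probably because the bases are protonated at citrate pH and remain in the aqueous phase. Such losses would make contamination appear rarer than it is.

Each 2.5 g portion will receive labeled standards and 20 mL of acetonitrile, followed by vortexing and 30 minutes of shaking. About 1.6 g of salts will then be mixed in before centrifugation, sorbent cleanup and concentration.

Because the supporting evidence is sparse and validation extends only to green tea, we will first compare dry and hydrated rooibos with acetonitrile volume held constant. Raw areas will be recorded for blanks spiked before extraction (A), blanks spiked afterward (B) and equivalent solvent standards (C). We will hydrate only if recovery (A/B) and matrix response (B/C) together favor it. Corrected recoveries, which mask losses, will play no part in that decision.

The contaminated lot will also be extracted with acidified aqueous methanol to check whether our procedure leaves native alkaloids behind.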